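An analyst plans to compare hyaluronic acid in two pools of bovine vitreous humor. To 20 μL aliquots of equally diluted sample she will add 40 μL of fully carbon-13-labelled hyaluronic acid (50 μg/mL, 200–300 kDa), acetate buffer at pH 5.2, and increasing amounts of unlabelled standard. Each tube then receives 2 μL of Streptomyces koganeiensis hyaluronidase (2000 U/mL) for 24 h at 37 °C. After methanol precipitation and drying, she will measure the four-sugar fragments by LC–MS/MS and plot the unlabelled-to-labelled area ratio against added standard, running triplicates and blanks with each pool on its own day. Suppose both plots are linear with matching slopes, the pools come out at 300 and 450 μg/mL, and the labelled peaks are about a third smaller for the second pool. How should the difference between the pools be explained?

Hyaluronidase cuts labelled and unlabelled hyaluronic acid into chemically equivalent fragments that the mass spectrometer distinguishes by mass. Because the label is added as a polymer before digestion, it passes through the same digestion, precipitation, drying and ionisation as the sample's own material. Losses at these steps shrink both peaks together and leave their ratio essentially unchanged. Standard addition then calibrates that ratio within each pool's own matrix, with the magnitude of the x-intercept giving the amount originally present.

The smaller labelled peaks might suggest that the enzyme was less active on the second day or in the second pool. To distort the result, though, it would have to release fragments from native and added polymer in different proportions. Native chains may be longer, but they have the same repeating unit and are cut internally by the same enzyme in the same tube. Each tube also receives 4 U for a full day to digest micrograms of substrate, which leaves little room for starting chain length to matter. Weaker digestion would therefore lower both signals together, and could not reasonably produce a 50% difference.

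The matching slopes provide a further check. Had the second set simply received a third less label, its slope would have been about 1.5 times as steep. Instead, a given amount of standard changes the ratio equally in both pools. The smaller peaks most likely reflect instrument sensitivity, ion suppression or recovery on that day, which is the variation that the internal standard corrects.

The difference should be explained as a real difference in concentration. The second pool contains about 150 μg/mL more hyaluronic acid than the first, or 1.5 times as much, and the values of 450 and 300 μg/mL need no adjustment for the smaller labelled peaks.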